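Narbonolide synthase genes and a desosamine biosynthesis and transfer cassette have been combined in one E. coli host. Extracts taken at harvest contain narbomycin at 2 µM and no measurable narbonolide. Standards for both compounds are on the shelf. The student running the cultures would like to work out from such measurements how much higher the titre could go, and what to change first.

Let P be total molar polyketide output and f the fraction glycosylated. The measurements are then G = fP for glycoside and A = (1 − f)P for aglycone. Finding A = 0 gives f = 1, whatever P may be.

Concluding that more sugar cannot help requires P to be independent of the sugar pathway. Yet installing that pathway can shrink P to a few percent of its former value.

We therefore measure P₀, the aglycone from a matched strain without the cassette, correcting each compound for response and recovery. Defining R = (G + A)/P₀ gives G = fRP₀. With f exhausted, R still leaves roughly 1/R-fold room.

When R is small, raise it first by removing any rmlC, wecDE and vioAB, which compete for the TDP-sugar precursor, while retaining rmlAB. Dilute samples for a possible tenfold to twentyfold rise. Afterwards, test more cassette copies, then pursue the smaller synthase gains in P₀.

This algebra neither explains the loss nor guarantees recovery, and supporting evidence is limited. Confirm G against each parent in biological triplicate.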